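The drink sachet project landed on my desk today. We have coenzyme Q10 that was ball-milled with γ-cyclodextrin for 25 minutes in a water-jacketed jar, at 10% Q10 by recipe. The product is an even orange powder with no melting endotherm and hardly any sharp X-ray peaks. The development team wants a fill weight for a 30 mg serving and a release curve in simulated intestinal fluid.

The easy answer is 300 mg per sachet, but that assumes all the Q10 survived. It melts at around 50 °C, and the spots where balls collide can get hot whatever the jacket reads. Lipoic acid, another low-melting compound, can lose over a third of its content this way while looking nicely complexed. That estimate has a narrow basis and cannot be transferred to Q10, so I need our own number.

My first job is therefore HPLC for intact Q10 on replicate extracts, run beside the unmilled ingredients. Lost crystallinity tells me nothing about content. I will express the result as milligrams of Q10 per milligram of powder and compare it with 0.10, correcting for water. Longer extraction and equipment rinses will show whether any shortfall is merely unextracted or stuck in the mill.

The fill weight is then 30 mg divided by that fraction, and released plus residual Q10 should total 30 mg. If much is missing, bigger sachets would also carry more of any breakdown products, so I would try spray-dried and freeze-dried versions and assay those.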